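Can tissue in a dish remember its donor's morning? Rat visceral fat collected at midday lowers its lipoprotein lipase mRNA when given angiotensin II. Fat collected at lights-on seems unresponsive in identical medium, probably because a signalling protein is scarce. I take from this reading that matching present conditions does not match past ones.

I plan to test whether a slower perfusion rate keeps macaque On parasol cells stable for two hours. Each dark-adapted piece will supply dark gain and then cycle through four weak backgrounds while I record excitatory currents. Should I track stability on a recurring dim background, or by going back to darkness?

Either way, I would compare early and late tests with conditioning in between, and conditioning can persist. My backgrounds stand where the rat's morning stands, and darkness resembles the uniform medium.

The fat cannot tell me which option is safer. That takes a fact about parasol cells: their dark gain is nonlinear and a little below peak, and the responsible suppression seems weaker after light, even with negligible bleaching. Rising dark gain could conceal rundown and make poor perfusion look adequate.

I'll use the dim background. All dark flashes come first, at several strengths. Then I'll measure gain near 0.05 isomerizations per rod per second, repeat those same flashes there after each test background, and count persistent shifts beyond trial-to-trial uncertainty as drift.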